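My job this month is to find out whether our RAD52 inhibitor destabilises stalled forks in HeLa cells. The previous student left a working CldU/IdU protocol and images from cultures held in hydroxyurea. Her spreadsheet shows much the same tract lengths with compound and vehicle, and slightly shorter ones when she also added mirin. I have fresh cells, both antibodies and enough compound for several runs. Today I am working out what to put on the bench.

Above all, I must treat permeabilised cells with S1 nuclease before I spread them. MRE11 can strip one strand from a reversed fork's arm and leave the other, still labelled, to give a full-length fibre. S1 destroys that leftover strand. Without it, her spreadsheet cannot tell me whether the forks were protected.

After labelling, I will give 2 mM hydroxyurea for four hours with vehicle or inhibitor, each with and without 50 µM mirin, and include unstalled cultures. Every condition needs two dishes.

1. I permeabilise the attached cells for 5–10 minutes in 100 mM NaCl, 10 mM MOPS pH 7, 3 mM MgCl₂, 300 mM sucrose and 0.5% Triton X-100.
2. I rinse with PBS and then S1 buffer, which is 30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl and 5% glycerol at pH 4.6.
3. I give one dish 20 U/mL S1 and its twin buffer only, for 30 minutes at 37°C.
4. I rinse with S1 buffer, followed by 0.1% BSA in PBS.
5. I scrape, pellet, lyse, spread and stain, then measure IdU in fibres carrying both labels.

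Each inhibitor sample gets compared with vehicle processed the same way. I am looking for shortening that appears only with S1 and that mirin prevents.

Daughter-strand gaps would also be cut, so I need non-denaturing IdU staining to identify the exposed strand. A 20-minute pulse marks nascent DNA, while 24 hours plus a two-hour chase marks parental DNA. Degradation should raise the nascent signal in a mirin-sensitive way, although brightness will not give me the length lost. Resected breaks expose nascent DNA as well, so I will run neutral comets and harvest earlier if breaks have begun.

The fibre evidence rests on one line and one inhibitor, and the leftover flap is inferred. My own repeats must establish how large any HeLa effect is.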